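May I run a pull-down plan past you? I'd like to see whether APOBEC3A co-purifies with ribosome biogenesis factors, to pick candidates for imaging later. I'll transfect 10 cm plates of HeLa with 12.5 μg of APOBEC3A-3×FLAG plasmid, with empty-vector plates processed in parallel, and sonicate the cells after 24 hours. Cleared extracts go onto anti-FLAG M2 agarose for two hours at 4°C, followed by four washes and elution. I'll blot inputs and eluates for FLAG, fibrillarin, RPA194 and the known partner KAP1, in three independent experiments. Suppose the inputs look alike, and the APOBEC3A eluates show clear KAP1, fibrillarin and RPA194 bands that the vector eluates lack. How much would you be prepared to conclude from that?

The M2 beads capture the FLAG-tagged protein along with whatever stays attached through four washes, plus anything that binds the resin or antibody itself. Abundant nucleolar proteins can be sticky, so my first thought is whether fibrillarin and RPA194 would come down anyway. But then they should appear in the vector eluates, which have the same beads, washes and comparable inputs. They don't, so bead background doesn't explain your bands. Recovering KAP1 also tells me that the preparation preserves a known association.

Could RNA, DNA or another protein be bridging them? Certainly, since APOBEC3A binds nucleic acids, but that would still be co-purification, and an indirect partner is still worth imaging. It would matter only if you claimed direct binding.

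So, with the same pattern in three experiments, I'd conclude that fibrillarin and RPA194 co-purify with overexpressed APOBEC3A-3×FLAG from HeLa extracts in a bait-dependent way. That is enough for choosing candidates, and I'd take both forward to imaging.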